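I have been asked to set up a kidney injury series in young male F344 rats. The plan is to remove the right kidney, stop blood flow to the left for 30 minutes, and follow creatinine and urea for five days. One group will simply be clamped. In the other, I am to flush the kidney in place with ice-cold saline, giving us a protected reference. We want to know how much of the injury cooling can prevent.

My reference group is the weak point. I should expect saline-flushed kidneys to fare worse, with raised creatinine and urea and more necrosis through about day 5, whereas clamped kidneys are recovering by about day 3. I couldn't attribute that gap to temperature, because flushing also brings vessel repair, perfusion pressure and blood washout, any of which might contribute.

The fluid does matter, though. With identical surgery, urea rises less over the first three days after histidine-tryptophan-ketoglutarate (HTK) preservation solution, and least when it is at 4 °C. That doesn't mean it beats no flush.

Results differ between labs, so I need to check this on our bench. Alongside shams and clamp-only rats, I'll run 4 °C saline, 4 °C HTK, and vessel incision and repair without flushing, matching ischemia time and flush pressure. I'll sample blood at baseline and on days 1, 3 and 5, and score necrosis blind on days 3 and 5.

I'll order HTK as our default flush and take the word "protected" out of the protocol.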